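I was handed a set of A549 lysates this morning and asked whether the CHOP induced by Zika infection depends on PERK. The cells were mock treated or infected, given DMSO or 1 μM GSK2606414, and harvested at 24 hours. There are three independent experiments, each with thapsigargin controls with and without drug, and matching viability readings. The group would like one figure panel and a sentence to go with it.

A rushed reading could call the inhibitor a failure because phospho-eIF2α is still strong. That signal can persist at this stage with PERK fully blocked, probably because other kinases contribute, so I will judge inhibition from PERK itself.

Do I also need to worry about attribution? In Zika-infected A549 cells, this drug partially lowers IRE1α phosphorylation at 48 and 72 hours, and adjusting the dose cannot be relied on to separate the effects. A phenotype measured that late would need phosphorylated and total IRE1α followed beside PERK at every harvest. These cells were all collected at 24 hours, when that drop has not appeared. CHOP is also near its peak then, so it is a usable readout. The ordinary comparison of drug and vehicle fits this job.

First, I will check the viability readings to make sure that the drug was not simply harming the cells.

Second, I will blot PERK, CHOP, phosphorylated and total eIF2α, and a loading control, keeping each experiment's samples together and the exposures unsaturated.

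Third, I will confirm that thapsigargin and infection produce the slower-migrating PERK band and that the drug removes it.

Fourth, I will make sure that infected DMSO samples have more CHOP than mock samples. Otherwise, there is no induction to inhibit.

Fifth, I will normalize CHOP to loading and calculate its percent reduction as 100 × (1 − CHOP with drug / CHOP with DMSO). I will run a paired test on the logged normalized values and plot all three pairs.

If the PERK shift disappears and CHOP falls, my sentence will say that the result supports a PERK contribution to CHOP induction at 24 hours. If CHOP holds steady, I will say that blocking PERK alone did not detectably reduce it. Neither statement calls for a longer time course or a dose series.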